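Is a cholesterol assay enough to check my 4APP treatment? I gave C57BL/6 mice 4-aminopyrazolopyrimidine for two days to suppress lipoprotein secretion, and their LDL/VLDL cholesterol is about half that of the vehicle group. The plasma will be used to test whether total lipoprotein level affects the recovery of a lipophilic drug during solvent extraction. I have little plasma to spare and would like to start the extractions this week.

Yes, cholesterol is a suitable check for this experiment.

It becomes misleading when someone uses 4APP to remove oxidized LDL. A mouse goes on oxidizing its remaining particles, so half as much LDL can carry nearly twice the oxidation per particle, leaving the total about where it started. Anyone testing an effect of oxidized LDL therefore has to measure it per mL of plasma, and may have to reduce oxidation as well.

You are asking how extraction recovery depends on total lipoprotein level. Your conclusion does not rely on the oxidized fraction having fallen, so there is no reason to spend scarce plasma on oxidation assays.

Go ahead as you intended. Measure total cholesterol alongside your LDL/VLDL values if you have not already, running both groups against the same standards. Spike equal plasma volumes with the same amount of drug, extract them identically, and plot recovery against each animal's cholesterol. In your report, describe the treatment as lowering lipoproteins and give the measured reduction.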